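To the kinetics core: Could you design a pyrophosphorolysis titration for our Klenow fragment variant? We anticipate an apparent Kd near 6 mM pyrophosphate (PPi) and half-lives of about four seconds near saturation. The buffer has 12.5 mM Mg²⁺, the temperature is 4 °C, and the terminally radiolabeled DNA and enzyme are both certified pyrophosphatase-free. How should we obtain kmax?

Contaminants that destroy PPi are the customary concern, but your certification covers that.

The awkward part is needing more substrate than will remain in solution. Solids take time to appear, however, and a quick reaction can finish in the interval.

You need about 12 mM PPi, while only around 5 mM stays dissolved with magnesium. Stopping there would leave kmax poorly defined, and premixing higher concentrations would probably underestimate it.

We propose keeping PPi and Mg²⁺ apart until time zero, which buys roughly 30 seconds. We'll time that by turbidity in your buffer and verify that your enzyme doesn't bind PPi without metal. Then we'll start enzyme–DNA–PPi with Mg²⁺ and 20 µM matching unlabeled dNTP, sampling through 20 seconds. We won't scale rates by calculated metal occupancy. T7 polymerase stays hyperbolic with PPi nearly equal to total Mg²⁺, probably because nucleotide release is limiting. Yours may differ, so any fall in early rates will prompt a repeat with extra Mg²⁺.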